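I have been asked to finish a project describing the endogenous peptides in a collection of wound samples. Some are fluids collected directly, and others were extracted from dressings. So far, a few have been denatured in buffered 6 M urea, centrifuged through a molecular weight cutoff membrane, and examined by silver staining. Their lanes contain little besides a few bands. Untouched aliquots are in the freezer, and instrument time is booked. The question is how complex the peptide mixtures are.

The buffer contained neither surfactant nor acid when it met the filter. That matters because urea on its own lets too few of the peptides through. I cannot infer low complexity from these lanes, and the spectrometer would inherit the same depleted material.

My first task is therefore to extract one sample three ways. Each tube gets 100 µL of fluid and 300 µL of fresh 8 M urea in 10 mM Tris at pH 7.4. The first has nothing extra, the second has RapiGest at 0.05% final, and the third has trifluoroacetic acid at 0.1% final. I won't economise on fluid, since that reduces identifications. Dressing extracts vary in concentration, so I'll adjust those to 280 µg of protein per 100 µL.

After 30 minutes at room temperature, I'll transfer the mixtures to buffer-rinsed 30 kDa regenerated cellulose units. The spin lasts 30 minutes, at 14,000 g for fluids or 10,000 g for dressing extracts. I'll follow with 100 µL of matching extraction buffer and pool both flow-throughs.

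Next I'll silver stain a 10–20% Tricine gel carrying roughly 22 µL per filtrate and 1 µL of the starting sample. If an additive fills out the lane, the earlier preparation was understating complexity.

For identification, I'll acidify 80 µL portions with 5 µL of 10% formic acid, desalt them on StageTips, and run LC-MS/MS with no digestion. The search needs nonspecific cleavage, variable methionine oxidation and deamidation, and a 1% false discovery rate. Unique peptides will decide the buffer, because counting parent proteins can mask the gain. The recipe has only a small evidence base, so I need to measure that gain here.

Finally, I'll run one preparation through two separate filters. Duplicates may share little more than half their identifications, so any claim of absence needs replicate preparations and injections. My report will describe peptides detected, without claiming absolute recovery.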